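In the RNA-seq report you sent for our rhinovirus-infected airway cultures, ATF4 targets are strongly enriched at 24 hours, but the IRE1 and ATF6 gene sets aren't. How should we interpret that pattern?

The pattern most likely reflects an integrated stress response, with no evidence of a full unfolded protein response at 24 hours. ATF4 lies downstream of four eIF2α kinases, so it doesn't establish ER stress. PKR sensing viral RNA is plausible, as are PERK and GCN2.

IRE1 or ATF6 activity could still have been missed if it peaked earlier or was confined to the infected minority of cells. Gene-level counts also miss XBP1 splicing, so first check the existing reads for the 26-nucleotide excision, alongside DNAJB9, HSPA5 and SEL1L expression. Even with flat splicing, IRE1 can be phosphorylated and signal to JNK. This varies between systems and may not apply to rhinovirus, so check phosphorylation before calling IRE1 inactive.

Next, sample at 1, 6, 12, 24 and 48 hours with matched mocks and a thapsigargin control, blotting for phospho-PKR, PERK, phospho-eIF2α, ATF4, and phosphorylated and total IRE1. Loss of ATF4 induction after selective kinase inhibition or knockdown, at comparable viral load, would identify the driver.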